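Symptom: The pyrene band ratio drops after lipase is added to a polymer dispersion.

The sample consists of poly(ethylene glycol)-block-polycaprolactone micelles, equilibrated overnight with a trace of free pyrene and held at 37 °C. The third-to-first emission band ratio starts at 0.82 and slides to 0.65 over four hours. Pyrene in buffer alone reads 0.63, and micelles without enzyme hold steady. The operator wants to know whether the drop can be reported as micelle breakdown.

Diagnosis: This is the normal response, and it indicates loss of the hydrophobic cores.

A different reading is needed when the probe already reports polar surroundings in the intact particle. That happens with poly(ester amide) particles carrying pyrenylmethyl end groups, which start near 0.61, rise on degradation, and may partly fall back. Here, free pyrene starts at 0.82, well above its value in buffer. It occupies a less polar core and meets more water as that core disappears, so I_III/I_I should fall.

Action: Proceed with the usual analysis.

1. Plot I_III/I_I against time beside the enzyme-free control, keeping the temperature constant.
2. Mark the buffer value of 0.63 as the expected lower limit.
3. Compare rates by the time needed to cover a fixed part of the drop, using the same polymer and probe concentrations throughout.

Report the result as loss of the probe's hydrophobic environment. The ratio is not proportional to the mass of polymer digested, so use chromatography or mass spectrometry if you also need evidence of chain cleavage.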